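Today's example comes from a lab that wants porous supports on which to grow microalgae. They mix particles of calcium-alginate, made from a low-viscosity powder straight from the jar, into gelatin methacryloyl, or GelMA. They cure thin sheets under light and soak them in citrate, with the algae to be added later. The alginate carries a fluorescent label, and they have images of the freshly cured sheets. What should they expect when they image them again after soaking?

The fluorescence follows alginate chains, whether or not they are still gelled. Citrate takes away their calcium, but long chains probably cannot escape crosslinked GelMA, so expect lingering signal even after two days. A low-viscosity grade can still be 170 kDa. Before making particles, stir the alginate solution at 80 °C for three days, aiming for about 16 kDa. Then give 1 mm sheets 48 hours in citrate. The evidence is qualitative and labs report mixed results, so image your own sheet's interior beside one made with unheated alginate.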